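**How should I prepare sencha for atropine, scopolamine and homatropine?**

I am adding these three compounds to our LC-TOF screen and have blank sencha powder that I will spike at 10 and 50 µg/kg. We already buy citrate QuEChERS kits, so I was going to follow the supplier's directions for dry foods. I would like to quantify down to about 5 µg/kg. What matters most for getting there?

Kit directions normally have you hydrate dry foods, but here that can cost you much of your signal. Citrate leaves these bases protonated, so they probably end up in the water you discard.

Put 20 mL of acetonitrile straight onto 2.5 g of dry sencha, vortex, and shake for about 30 minutes. Follow with roughly 1.6 g of kit salts, then centrifuge, clean up and concentrate.

This advice rests on little replication, so try hydrated spikes alongside, with equal acetonitrile. Judge by raw areas, because internal standard correction masks losses, and stay dry unless water wins.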